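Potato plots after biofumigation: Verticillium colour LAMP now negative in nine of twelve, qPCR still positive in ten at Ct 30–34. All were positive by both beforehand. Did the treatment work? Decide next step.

It may have reduced Verticillium, but these results don't establish control. Ct 30–34 is plausibly around the LAMP detection limit, where weak reactions can even amplify without changing colour, so don't count those plots as clear. However, qPCR also detects DNA from dead fungus.

Compare each plot's Ct with its baseline and any untreated plots. A rise of 3.3 cycles suggests roughly tenfold less DNA. Spike a few LAMP-negative extracts with target too, since incorporated plant residues can inhibit amplification. If spikes fail, clean up and retest.

The deciding step is a viable count. About four to six weeks after incorporation, pool 20 cores per plot, air-dry and plate on NP-10 agar. Roughly 5–10 V. dahliae microsclerotia per gram can threaten potatoes, fewer with lesion nematodes present. Plant where counts fall below your local threshold, and otherwise extend the rotation or choose a tolerant cultivar.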